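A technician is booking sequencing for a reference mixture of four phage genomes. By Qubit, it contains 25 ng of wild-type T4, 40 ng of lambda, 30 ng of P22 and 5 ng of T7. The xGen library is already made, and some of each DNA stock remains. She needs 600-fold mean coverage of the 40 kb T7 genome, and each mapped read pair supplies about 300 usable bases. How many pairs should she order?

**1. How do the read counts from such a mixture arise?**

Reads sample library fragments, so each genome's share roughly follows the mass actually added. That mass depends on the concentration reading used for pipetting. Qubit appears to report only about a third of T4 DNA, probably because its glucosylated, hydroxymethylated cytosines interfere with the dye. The single-stranded ligation in xGen carries much of the unnoticed surplus into the library, giving T4 around two to three and a half times its nominal share. Every other genome is diluted accordingly. Expecting T4 to nearly vanish would make sense after multiple displacement amplification, which was not used here.

**2. What share should T7 receive?**

First, make sure the leftover stocks are free of RNA and nucleotides, which inflate absorbance. Second, measure each by absorbance and Qubit. Third, divide each absorbance-to-Qubit concentration ratio by the typical ratio of the unmodified stocks to obtain its correction, k. Without these readings, use 3 for T4 and 1 for the rest.

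Fourth, multiply each Qubit mass by its k. This gives 75, 40, 30 and 5 ng, totalling 150 ng. Finally, divide by that total. T4 should receive 50%, lambda 27%, P22 20% and T7 about 3.3%, or one pair in thirty. Read shares need no adjustment for genome length.

**3. How large should the order be?**

T7 requires 600 × 40,000 / 300 = 80,000 pairs. Multiplying by thirty gives 2.4 million mapped pairs, to which she should add her usual allowance for duplicates and filtering. Trusting the nominal 5% would suggest 1.6 million and deliver only about 400-fold coverage.

The correction is approximate and thinly supported. Some library penalty against T4 may remain, which would leave T7 with more reads than predicted. A shallow preliminary run would let her check the share.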